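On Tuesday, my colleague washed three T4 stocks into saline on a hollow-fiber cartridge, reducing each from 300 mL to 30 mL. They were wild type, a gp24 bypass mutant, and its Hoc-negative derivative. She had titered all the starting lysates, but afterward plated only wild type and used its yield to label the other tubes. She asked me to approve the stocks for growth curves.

The mutant labels cannot be approved yet. Hoc seems dispensable in most stability tests, but heads missing both Hoc and gp24 can be inactivated during this process, so wild-type yield may overstate their survival.

Plate every concentrate. Here, recovery equals (final titer × 30)/(starting titer × 300), so an unchanged titer means 90% was lost. The evidence is too slight to supply a correction factor.

Prepare future double-mutant stocks from the void peak of a gravity size-exclusion column. Resume pumping only after repeated small runs beside wild type recover enough infectious phage.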